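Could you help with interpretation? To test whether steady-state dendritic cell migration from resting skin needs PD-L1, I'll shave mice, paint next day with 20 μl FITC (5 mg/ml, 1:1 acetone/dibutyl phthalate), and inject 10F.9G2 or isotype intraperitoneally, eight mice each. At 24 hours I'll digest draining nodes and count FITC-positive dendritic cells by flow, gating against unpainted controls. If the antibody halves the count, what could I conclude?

Dibutyl phthalate is an adjuvant, and with FITC it inflames skin and drives dendritic cells out. Much of your 24-hour signal will therefore be induced migration. Both groups get the paint, but that doesn't rescue the steady-state question, because PD-L1 could matter only during inflammation.

A halved count would suggest that PD-L1 supports dendritic cell accumulation in nodes after sensitisation, through migration or survival. It wouldn't establish a requirement in resting skin.

For that, give antibody or isotype to unshaved, unpainted mice for roughly a week or two, then count migratory dendritic cells (MHC-II-high, CD11c-intermediate) in skin-draining nodes. Gentle skin photoconversion in Kaede or KikGR mice would measure arrival more directly.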